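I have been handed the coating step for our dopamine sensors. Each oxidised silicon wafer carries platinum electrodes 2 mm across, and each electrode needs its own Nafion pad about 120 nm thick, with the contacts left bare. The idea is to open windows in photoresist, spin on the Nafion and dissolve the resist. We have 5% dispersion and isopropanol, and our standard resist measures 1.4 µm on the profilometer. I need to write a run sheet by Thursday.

My resist is over ten times the finished film, but what I am applying is liquid. Diluted, it is about 0.3% solids by volume, so 120 nm corresponds to 120 nm / 0.003, or 40 µm wet. A 1.4 µm step would probably stay submerged until a continuous sheet formed, which could drag pads away. I want walls that emerge while the liquid can still separate into wells.

I will therefore pattern 15–20 µm of AZ 4620. Then I will mix one part dispersion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure in the convection oven at 120 °C for 20 minutes.

A coupon goes first, to confirm that the baked resist strips and to settle solvent, soak and agitation. I will count missing or bridged pads, profile for rims and measure thickness inside the windows, since wells may hold extra liquid. If I see bridges, I will deposit less Nafion.

This choice rests on one laboratory's experience. Thin resist might work, but I should not assume so.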